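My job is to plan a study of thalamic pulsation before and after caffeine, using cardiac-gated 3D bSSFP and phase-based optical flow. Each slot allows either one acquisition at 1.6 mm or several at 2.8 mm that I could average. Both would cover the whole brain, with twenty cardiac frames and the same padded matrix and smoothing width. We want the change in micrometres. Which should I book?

Averaging is attractive, but I'd be paying for it with bigger voxels, in a measurement that only sees motion through brightness. When a voxel holds a mixture, variations in its signal may be interpreted as movement. If they recur on every cycle, repeats will preserve them just as well as the real thing.

The thalamus borders the ventricles, so at 2.8 mm more of my region would share voxels with fluid. I could end up with a repeatable amplitude that is too large. Subtracting before from after wouldn't necessarily rescue it, since I don't know that the error is a constant offset, and I might overstate the drug's effect.

The practical fact is that this estimator gives consistent brain displacements from 1.2 to 1.8 mm and can give larger ones beyond that, even with matrix and smoothing held equal. Partial volume is the likely explanation, but the evidence is qualitative and gives me nothing to divide by. I'll book the single 1.6 mm acquisition for both time points. I'll handle noise by increasing σ from 6 mm until the field settles, then use that value throughout and report apparent displacement.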